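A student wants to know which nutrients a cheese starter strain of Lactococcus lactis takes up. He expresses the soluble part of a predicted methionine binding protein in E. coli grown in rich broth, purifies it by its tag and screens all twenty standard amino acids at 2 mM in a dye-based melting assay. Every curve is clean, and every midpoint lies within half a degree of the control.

**Question 1. Has he ruled out methionine?**

He has not. Both host and broth supply amino acids, which can stay bound during purification. Such protein can give no shift with its real ligand, even though equilibrium theory predicts one at this excess. After stripping, that ligand may raise the midpoint by around 10 °C.

**Question 2. What should his next experiment be?**

He should dialyse with strong agitation through about four buffer changes, because rebinding can defeat a single dialysis. He should then rerun the same twenty amino acids at 2 mM with 20–40 µM protein before buying anything new. Shifts of about 2 °C or more merit titration calorimetry.

**Question 3. What if the plate is flat again?**

He should unfold the protein in 6 M guanidine hydrochloride, refold through two dialyses, filter, confirm cooperative melting and rescreen. Other compound classes follow if that fails. Recovery is known from only a few proteins and is not guaranteed, so mass spectrometry is useful for checking whether anything remains bound.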